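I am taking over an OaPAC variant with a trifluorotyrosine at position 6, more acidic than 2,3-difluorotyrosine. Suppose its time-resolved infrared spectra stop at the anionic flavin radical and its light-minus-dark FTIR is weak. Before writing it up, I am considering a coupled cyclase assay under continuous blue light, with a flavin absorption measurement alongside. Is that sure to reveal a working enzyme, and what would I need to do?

First I must compare variant, wild type and a no-enzyme blank at saturating ATP, in darkness and continuous blue light. Without that comparison I risk discarding a functional protein, since the 2,3-difluorotyrosine enzyme has similarly unpromising spectra and near-wild-type efficiency. The explanation for that remains unknown.

Is it sure to reveal activity? No. In OaPAC, the still more acidic analogues look stalled and show neither a detectable red shift nor activity. I should expect a negative, but the infrared can't establish it, and the assay is cheap.

I'll use 1 μM enzyme, couple pyrophosphate release to NADH oxidation, and follow absorbance at 340 nm. I'll check with added pyrophosphate that the coupling reactions keep up, and shield the dark samples from room light. After subtracting the matching blank, I'll divide the rate of absorbance loss by 6,220 per molar per centimeter, by the path length, and by the number of NADH molecules my coupling system consumes per pyrophosphate.

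If there is turnover, I'll vary ATP and fit v = kcat[E][ATP]/(KM + [ATP]). Both constants go in the report, because turnover can drop by about half while a lower KM keeps their ratio normal. Absolute dark rates go in too, since these variants can have residual activity without light.

Then I'll record flavin absorption in darkness and sustained light, starting with about 500 μW at 455 nm for 20 s. Even a small red shift would suggest a working variant. The evidence for that clue is thin, and its size needn't track efficiency, so I'll check it against the rates.

If light raises activity, I'll write "photoactive." If the variant works equally in both conditions, I'll write "constitutively active." If wild type fails to respond, I'll fix the assay and repeat it. If wild type responds and the variant stays with the blank, I'll report it as inactive, stating the detection limit and conditions.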